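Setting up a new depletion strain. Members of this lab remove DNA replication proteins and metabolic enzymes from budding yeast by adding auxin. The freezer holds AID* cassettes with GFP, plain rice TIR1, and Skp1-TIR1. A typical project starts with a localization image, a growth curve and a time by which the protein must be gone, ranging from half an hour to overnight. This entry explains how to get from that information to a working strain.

1. Choose the receptor by your deadline and your tolerance for basal loss. Take plain TIR1 for speed, and Skp1-TIR1 for a near-normal starting level if you can wait two to three hours. Do not assume that the fusion is stronger because it should aid ligase assembly and helps in fission yeast. In S. cerevisiae it can stretch nuclear clearance from about twenty minutes to about two hours. Plain TIR1, however, may cost about a third of the protein before treatment.

2. Use a medium-strength promoter, because abundant receptor promotes degradation without auxin.

3. Tag a terminus the protein can spare. Consider putting Cup1 on the degron's outer end to reduce basal loss. Do not substitute caps untested, as some ruin the signal.

4. Measure leak = 1 − F(receptor)/F(no receptor), where F is background-subtracted fluorescence without auxin. Both strains must carry the identical tag, because tags alter brightness.

5. Add 1 mM of the auxin NAA in early log phase and track F(t)/F(0). Treat the receptor-free strain as well, since NAA alone can dim GFP.

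6. Sample nuclear targets every few minutes with plain TIR1, and follow cytosolic targets for several hours. Nuclear protein tends to disappear sooner with either receptor.

7. Keep the least leaky design that meets your deadline, because extra speed gains little if it disturbs the starting state.

8. Compare abundance and function in tagged and untagged cells without auxin. Even with the fusion, a healthy-looking strain may already be altered.

9. In production strains, try induction before and after the diauxic shift. Early removal of a competing enzyme can help, but arresting growth before the pathway is induced can cut titre badly.

These figures are approximate and rest on limited reporter evidence. Run both receptors side by side when timing is critical, and retest for any new species, fusion design or TIR1 variant.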